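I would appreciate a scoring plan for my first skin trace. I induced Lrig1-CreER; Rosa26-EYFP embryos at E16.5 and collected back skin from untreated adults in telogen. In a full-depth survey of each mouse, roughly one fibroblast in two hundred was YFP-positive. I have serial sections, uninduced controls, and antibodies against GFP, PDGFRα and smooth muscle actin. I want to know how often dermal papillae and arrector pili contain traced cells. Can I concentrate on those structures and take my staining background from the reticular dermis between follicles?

Go ahead with those two structures, and use the reticular dermis for your local background reading.

That layer becomes a poor negative reference when Lrig1-CreER is induced efficiently at E16.5, as can happen with 25 μg/g tamoxifen and a sensitive tdTomato reporter. Label then appears in plenty of sheath cells, in reticular fibroblasts and in the odd Sca1+ cell in the adipocyte layer. You have already measured about one labelled fibroblast in two hundred in each mouse. That is sparse induction, which marks mainly the structures you intend to score.

1. Stain induced and uninduced sections together. Use the GFP antibody to detect YFP, smooth muscle actin to outline arrector pili, and PDGFRα with a nuclear stain to help locate fibroblasts and papillae.

2. Image all slides at the same settings. Choose follicles without looking at the YFP channel, so that rare bright cells do not steer your sampling.

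3. Measure background in several reticular patches between follicles on each section, and subtract the median intensity. Apply one positivity threshold throughout, and require each positive signal to belong to a nucleated cell. Avoid hair shafts, which autofluoresce.

4. Follow each papilla and muscle through the serial sections so that you count it once. Call it positive if it contains at least one YFP+ cell.

5. For each mouse, divide positive papillae by all papillae examined, and do the same for muscles. Sample generously, because many will be unlabelled.

6. Score the uninduced controls by the same rules to check for tamoxifen-independent recombination.

7. Plot one value per mouse for each structure, and give the mean and spread across animals.

Report your measured labelling frequency alongside the results, since the proportions describe this level of induction. You can read the positive structures in the usual way, as containing descendants of cells that expressed Lrig1 around E16.5.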